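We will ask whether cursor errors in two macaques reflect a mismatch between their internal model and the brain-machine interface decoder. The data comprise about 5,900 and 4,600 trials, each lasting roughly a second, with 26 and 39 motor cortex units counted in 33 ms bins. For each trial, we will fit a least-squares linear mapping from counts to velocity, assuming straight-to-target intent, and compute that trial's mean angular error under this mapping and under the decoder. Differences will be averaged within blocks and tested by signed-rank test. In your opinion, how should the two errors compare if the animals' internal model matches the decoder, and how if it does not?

Least squares can fit any data exactly once it has as many independent predictors as observations. A one-second trial supplies about 30 bins, while each velocity component gets 26 or 39 weights, plus any offset. With 39 units, the mapping can generally reproduce the assumed straight-to-target velocities perfectly, and with 26 it can come close, even if the counts are pure noise. The error is then scored on those same bins, whereas the decoder gets no such advantage.

The fitted mapping will therefore have far smaller errors than the decoder whether or not the internal model matches it. Expect essentially zero error with 39 units and small errors with 26. Block averaging preserves this bias, so the signed-rank test will be highly significant in both cases.

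The authors should fit one mapping across many trials with a fixed decoder and score it on held-out trials, comparing it with the decoder under the same timing and smoothing. A match then predicts little or no advantage, while a reliable held-out advantage would support a mismatch.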